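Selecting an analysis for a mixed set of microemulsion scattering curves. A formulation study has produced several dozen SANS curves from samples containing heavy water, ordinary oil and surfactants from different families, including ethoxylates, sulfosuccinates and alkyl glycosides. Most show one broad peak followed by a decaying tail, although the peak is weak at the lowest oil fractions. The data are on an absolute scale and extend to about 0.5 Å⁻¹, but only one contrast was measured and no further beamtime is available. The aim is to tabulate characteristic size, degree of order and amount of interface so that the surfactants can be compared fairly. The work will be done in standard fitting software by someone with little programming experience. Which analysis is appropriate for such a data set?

Use the Teubner-Strey model for the peak and a separate Porod analysis for the tail. SasView handles both without programming.

1. Determine the flat background, independently where possible, and fix it.
2. Fit the peak region and tabulate the spacing d, correlation length ξ and ξ/d as the measure of order.
3. Obtain interface per volume, S/V, from the Porod constant divided by 2πΔρ², allowing for interfacial roughness and counting surfactant with the oil throughout. Cross-check using the invariant.

Apply the same fitting-range rules to every curve and compare surfactants at matched composition. Flag or omit areas without a stable Porod region. Label glycoside areas and roughnesses as apparent, since headgroup scattering may inflate S/V and lower roughness even when the fit and invariant check look good. For bicontinuous samples, suspect this if S/V clearly exceeds 14φ(1 − φ)/d, with φ the oil fraction of oil plus water. Weak-peak samples may be droplets, better fitted as polydisperse spheres with a structure factor and tabulated separately.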